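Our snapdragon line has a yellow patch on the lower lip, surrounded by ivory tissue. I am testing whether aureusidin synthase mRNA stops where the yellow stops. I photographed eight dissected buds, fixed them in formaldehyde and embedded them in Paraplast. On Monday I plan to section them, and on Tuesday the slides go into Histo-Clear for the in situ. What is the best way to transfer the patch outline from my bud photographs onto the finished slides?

Add a microscope session before the Histo-Clear, because the outline may still be in the sections. Although aurones are soluble, snapdragon yellow can persist into wax and then vanish during dewaxing and hybridization. Recording it there largely spares you from projecting a curved lip onto a slice that has shrunk.

1. On Monday, cut from yellow into ivory tissue so that each section contains both. Mount and dry the ribbons.
2. Look at a trial slide in brightfield, unstained and with its Paraplast intact. Yellow should sit in the expected epidermal layer, the ivory region should be clear, and successive sections should agree.
3. Lock the exposure and white balance, since automatic correction can weaken a pale yellow. Photograph every section destined for the in situ, both whole and close up at the patch edge. Include veins or unusual cells, and log slide position and orientation.
4. Open the files and make sure the edge is visible. Postpone Tuesday's run if necessary, as this is your last chance to capture it.
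5. Dewax and hybridize normally, including a sense control to reveal any residual colour that could pass for signal. After development, return to the recorded fields and photograph them again.
6. Overlay the pairs using anatomy alone. Lining up the yellow edge with the signal edge would force the answer.
7. Score the two edges separately and count the intervening epidermal cells in several buds. Measure the mismatch at landmarks left out of the alignment. Any offset below that is unresolved.

Yellow extending past the signal could simply mean that transcription has already ceased there. Also, nobody should assume perfect retention: the evidence is qualitative, so a claim within a few cells needs a comparison with fresh tissue. If your processing has erased or blurred the patch, use your bud photographs, locating each section by its veins.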